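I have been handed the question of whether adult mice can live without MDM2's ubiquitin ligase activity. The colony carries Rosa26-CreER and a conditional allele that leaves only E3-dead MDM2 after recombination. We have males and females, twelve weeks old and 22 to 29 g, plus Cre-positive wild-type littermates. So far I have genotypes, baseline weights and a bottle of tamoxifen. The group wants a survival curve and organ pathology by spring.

I should give the tamoxifen subcutaneously, and check that our animal protocol allows it before booking anything.

My habit would be to inject intraperitoneally, but in this genotype that can bring on diarrhea, gut damage and weight loss to humane endpoints. The likely explanation is that the oily bolus stresses the intestine just as p53 builds up. Wild-type and Cre-negative animals would stay well, since they lack half of that combination, and I would wrongly call the ligase essential. Under the skin, the same doses can be tolerated with similar recombination.

All my mice exceed 20 g, so they get 3 mg on day 1 and 2 mg on days 2–4. Dividing by a 20 mg/mL stock gives 150 µL, then 100 µL daily. I will move between sites on the back and look for leaks.

A few mutants and Cre-positive wild types go first, with daily weights and tissues taken 5 and 10 days after the first dose. I expect gut and spleen p21 to be up at the first collection and fading at the second, with p53 still high. Liver and pancreas lag, and weight can hide their injury, so I need plasma ALT, AST and lipase.

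Survival means little if induction failed. I will confirm allele switching by PCR and p53 accumulation by staining, ideally with a Cre reporter too. If I can borrow conditional Mdm2 deletion mice, they should lose weight by about day 4 even with this route. I will repeat the PCR at the end, in case unswitched cells have taken over.

Both sexes go in, with spare males, because treated males can develop hernias near day 60 whatever their genotype. Those losses get logged separately.

Long-term evidence is thin, so monitoring continues throughout. Early illness would call for a route comparison at matched dose and recombination before any verdict.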